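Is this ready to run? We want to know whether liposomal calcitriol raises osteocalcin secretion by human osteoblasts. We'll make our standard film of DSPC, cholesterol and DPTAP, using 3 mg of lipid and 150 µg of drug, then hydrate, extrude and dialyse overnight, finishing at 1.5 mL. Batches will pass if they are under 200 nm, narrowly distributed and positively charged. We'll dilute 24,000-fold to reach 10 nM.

Your acceptance tests all describe the container, while your dilution depends on the contents. When a minor ingredient contributes little to a particle's size or charge, it can disappear during processing without disturbing either. A batch that has lost nearly all of it then passes as easily as a good one.

In your case, light scattering and zeta potential will certify the lipid vesicles, and any calcitriol left behind in extrusion or dialysis will go unnoticed. The osteoblasts will receive less than you intend, and flat osteocalcin values could persuade you to abandon a workable approach.

So I would hold off. Liposomes of DSPC and cholesterol end up with roughly 2% of the calcitriol put into the film, whichever charge they carry. The likely explanation, still untested, is that saturated chains pack tightly enough to exclude it. Your intended 10 nM would be about 0.2 nM.

Unless you need a rigid bilayer, substitute unsaturated DOPC, which gives about 60% retention and much the same size and zeta potential. Plan on a stock near 145 µM and a dilution near 14,500-fold. Then add drug content to your acceptance tests. Run reversed-phase chromatography on samples taken before extrusion and after dialysis, correct for volume when calculating retention, and set each batch's dilution from its final measured concentration.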